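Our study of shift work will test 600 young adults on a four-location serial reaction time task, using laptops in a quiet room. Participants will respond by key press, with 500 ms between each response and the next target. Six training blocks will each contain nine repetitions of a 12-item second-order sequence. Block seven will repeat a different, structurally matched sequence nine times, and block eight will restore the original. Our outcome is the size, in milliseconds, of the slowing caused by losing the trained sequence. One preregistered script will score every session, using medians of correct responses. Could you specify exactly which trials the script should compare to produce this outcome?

The conventional score subtracts the average of blocks six and eight from block seven. It measures the cost of losing a sequence provided that the replacement stays unlearned and the flanking blocks represent intact trained performance. Structural matching takes care of location and transition frequencies, and the constant 500 ms interval, although it may encourage awareness, applies equally to both sequences.

The replacement, however, is learnable. Nine repetitions equal a full training block, and learning is often fastest early. A median over all 108 trials could therefore combine the initial loss with partial recovery, and shift work might affect that recovery separately. This would matter little for merely detecting learning, but the outcome here is a size in milliseconds. An early window limits the contamination.

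The baseline must then occupy the same positions within its block, since responses tend to be faster after a break and slower as fatigue builds. The end of block six fails that test. The start of block eight passes it, but may carry interference from the replacement. The start of block six avoids both problems, and general practice gains over one further block should be small by then.

Second-order prediction requires two preceding targets, so trials 1 and 2 are uninformative. The next 24 cover every sequence position twice. Assuming a trial standard deviation near 80 ms, the difference between two such medians has a standard error near 30 ms. That is noisy for an individual, but adds only about 2 to 3 ms of uncertainty to a comparison between two groups of 300.

Score each participant as the median correct response time on trials 3–26 of block seven minus the median correct response time on trials 3–26 of block six. Leave block eight out of this outcome. Dilution by new learning is a risk of unknown size, but this window is, with moderate confidence, the better measure of the stated slowing for group comparisons.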